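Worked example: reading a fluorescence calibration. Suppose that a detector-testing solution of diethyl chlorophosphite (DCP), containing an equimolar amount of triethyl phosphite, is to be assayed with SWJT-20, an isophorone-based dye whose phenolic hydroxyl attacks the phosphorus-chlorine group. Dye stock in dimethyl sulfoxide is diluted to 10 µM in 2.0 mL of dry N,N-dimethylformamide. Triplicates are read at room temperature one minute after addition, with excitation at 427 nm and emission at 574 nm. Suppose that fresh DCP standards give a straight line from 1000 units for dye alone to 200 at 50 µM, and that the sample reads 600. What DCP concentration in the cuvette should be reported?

The calibration falls by 800 units over 50 µM, a slope of 16 units per µM. The sample has lost 400 units, so the direct reading is 400/16 = 25 µM.

We should consider whether the triethyl phosphite, also at about 25 µM, contributes to that loss. It would have to react with the dye or quench it appreciably within one minute. DCP reacts quickly because chloride is a good leaving group, whereas triethyl phosphite has only ethoxy groups, whose exchange with a phenol generally needs heat or catalysis and much more time. The trace of acid released by DCP should not make that exchange competitive at such dilution. Triethyl phosphite also absorbs at neither 427 nm nor 574 nm, and it is far too dilute for significant collisional quenching. Nor does it consume DCP, since swapping chloride and ethoxy groups between them gives the same two compounds.

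The calibration therefore applies to the mixture, and we report 25 µM DCP in the cuvette.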